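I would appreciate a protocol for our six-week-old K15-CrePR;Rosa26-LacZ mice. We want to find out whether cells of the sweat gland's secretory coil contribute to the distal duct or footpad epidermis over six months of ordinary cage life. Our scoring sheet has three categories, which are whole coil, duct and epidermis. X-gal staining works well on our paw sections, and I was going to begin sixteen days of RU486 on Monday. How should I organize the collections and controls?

Inducing in adulthood is the standard approach, and its weakness is that K15-CrePR then marks both luminal and myoepithelial cells. That matters when descendants must be assigned to the luminal layer, in which case you would induce on postnatal days 5–9, when the promoter appears more selective, and let the mice age. Your starting population is the whole coil, however, so both layers are intended targets. Go ahead on Monday.

1. Assign mice to RU486 or vehicle, with enough in each group for a baseline and a final collection. House the treatments separately to avoid drug carryover.
2. Treat for sixteen days as planned.
3. Collect baseline paws shortly after treatment. Stain with X-gal, and identify luminal cells with K8 and myoepithelial cells with smooth muscle actin.
4. Confirm that both coil layers are labeled well above vehicle levels and that the distal duct and epidermis start out unlabeled. Experience with this driver varies among labs, so establish the pattern in your own sections. Any label already outside the coil would complicate a later claim that cells had moved there.
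5. Keep the remaining animals for six months without further RU486. Coil labeling should last through this chase.
6. Collect the induced mice and their age-matched vehicle controls, and process them exactly as you did the baseline animals.
7. For each mouse, calculate labeled cells divided by total cells separately for coil, duct and epidermis, noting whether any duct label is distal. Compare each value with the baseline and vehicle values.

Label in the distal duct or epidermis beyond what initial labeling and leak explain would support a contribution from the coil. If label stays within the coil, you have detected no contribution from the marked cells under these conditions. Report either outcome for the coil as a whole, since this design cannot identify the layer of origin.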